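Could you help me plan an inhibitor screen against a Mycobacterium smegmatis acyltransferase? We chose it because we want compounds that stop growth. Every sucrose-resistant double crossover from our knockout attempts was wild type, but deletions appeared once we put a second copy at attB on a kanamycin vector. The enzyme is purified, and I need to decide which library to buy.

Hold the order until you know that cells need this enzyme. To appear on your plates, a mutant had to arise, compete with wild-type siblings and survive sucrose. A viable mutant can fail those hurdles, so even a perfect inhibitor might leave growth untouched.

Confirm that your deleted strain's only intact copy is at attB. Transform it with an empty hygromycin vector that integrates there and, separately, with an equal amount of that vector carrying the gene. Select on hygromycin alone, using your intended growth assay medium and temperature, and wait for slow growers. Find the kanamycin-sensitive colonies, since doubly resistant ones probably retain the gene. Verify loss of the gene from empty-vector clones by PCR and Southern blot, then compare verified swaps per microgram.

If only the gene-carrying vector swaps in, essentiality is well supported and you can choose a library. If both swap readily, you have a living null and should reconsider the target. Sequence very rare nulls for suppressors. If neither swaps, use regulated depletion before spending anything.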